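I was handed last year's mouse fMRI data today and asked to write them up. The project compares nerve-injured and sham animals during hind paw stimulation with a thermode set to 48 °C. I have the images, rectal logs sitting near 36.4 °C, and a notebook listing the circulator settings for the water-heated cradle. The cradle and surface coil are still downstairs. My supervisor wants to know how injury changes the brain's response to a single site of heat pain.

Can I be sure there was only one site? The floor had to make up each mouse's entire heat deficit through its belly. That can take 44–47 °C at the contact, well into nociceptor range, and ongoing noxious input might inhibit the paw response. Rectal logs would look normal throughout.

I'll rebuild the setup with the original coil and water settings, and calibrate fiber-optic probes in the bore. With a mouse at steady core temperature, I need the interface over the pipes most of all, then mid-trunk, front, back, scalp and air, each reported separately. I'll also measure what the thermode really delivers to skin.

If contact tops about 39 °C, future mice go on a grid in a 36 °C chamber, with rectum, back and belly within about 0.5 °C of target.

If I can't repeat the setup, I'll write that skin temperature was unmeasured, and that comparable cradles give about 35 °C dorsally with ventral hot spots of 40–47 °C, conventional ones being hottest. I'll call it a possible confound, since the fMRI effect is untested.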